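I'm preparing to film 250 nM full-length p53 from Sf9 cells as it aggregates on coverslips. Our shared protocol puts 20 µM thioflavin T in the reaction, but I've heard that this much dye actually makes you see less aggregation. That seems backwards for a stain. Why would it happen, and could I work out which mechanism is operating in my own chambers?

You heard correctly. With this protein, 10 or 20 µM ThT in the reaction reduces the aggregation you detect. The reason is less certain. The dye might bind assembling p53 and hinder its growth, or it might conceal aggregates by raising the background or quenching their fluorescence. A sparse movie fits either account, so filming at 20 µM alone cannot separate them. You need samples that grew at different doses but are viewed at the same one.

1. Divide one protein preparation among three chambers containing no ThT, 1 µM and 20 µM. Give each the same amount of the dye's solvent.
2. Incubate them side by side for the length of your planned movie.
3. At the endpoint, image the two containing dye with identical settings.
4. Wash the glass-bound aggregates in exactly the same way in all three chambers, and restain with 1 µM ThT. This is the essential step, since it equalizes the viewing conditions.
5. Image all three promptly, leaving little time for further assembly.
6. Confirm that the aggregates grown without dye are now clearly visible. They are your reference, and you cannot interpret the comparison without them.

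If the 20 µM chamber still shows less aggregation than the reference, that points to real inhibition. If it looked weaker than the 1 µM chamber before washing but now matches the reference, that points to a detection artifact, with aggregates present but hidden. Any chamber that was clearly readable at first and also matches the reference had an acceptable dose for that endpoint.

The choice for your movies is the same under either mechanism. At 1 µM, ThT shows individual aggregates of dilute, insect-derived full-length p53 without significantly altering their formation, and it is sufficient for 250 nM protein. Film at 1 µM.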